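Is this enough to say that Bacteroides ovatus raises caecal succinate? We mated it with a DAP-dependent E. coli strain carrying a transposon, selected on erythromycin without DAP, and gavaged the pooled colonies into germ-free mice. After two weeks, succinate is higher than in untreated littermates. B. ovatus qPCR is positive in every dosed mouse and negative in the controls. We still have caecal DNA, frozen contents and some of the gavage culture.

Not yet, because your qPCR cannot tell you whether the E. coli came along. Donors usually tolerate the selection antibiotic, and withholding DAP (diaminopimelic acid) does not guarantee their removal. How often they persist is poorly established, but E. coli that can grow in an empty gut commonly reaches a billion cells per gram, and it makes succinate.

Plate the gavage culture aerobically, with and without DAP. B. ovatus will not grow. Colonies only with DAP suggest donor, while colonies without it suggest an escapee or another contaminant.

Even if those plates are blank, run shotgun profiling or at least E. coli qPCR on your caecal DNA. Include the untreated littermates, extraction blanks and a donor-spiked sample. Confirm any hit with donor-specific markers and culture, since DNA can come from dead cells.

If you detect only B. ovatus, make your claim and give the detection limit. If you find donor, report both loads as a mixed exposure, and see whether pure wild-type B. ovatus reproduces the succinate rise.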